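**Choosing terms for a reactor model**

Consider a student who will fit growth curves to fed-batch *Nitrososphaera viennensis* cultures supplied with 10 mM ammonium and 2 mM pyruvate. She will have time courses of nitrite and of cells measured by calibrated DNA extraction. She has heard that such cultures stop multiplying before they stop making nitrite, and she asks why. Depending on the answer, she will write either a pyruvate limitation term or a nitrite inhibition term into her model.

The cause is not known. Pyruvate scavenges reactive oxygen species, so running short of it is one possibility. Growth resumes when pyruvate is raised and slow feeding with fresh medium begins, but the medium could instead be supplying scarce metals or diluting an inhibitor. Nitrite toxicity is unlikely.

She should therefore use neither term, and describe the plateau empirically:

X = min(X₀ + YΔN, K).

Here X is measured cell density, X₀ its starting value, and ΔN the nitrite produced. Suitable starting estimates are 3.4 × 10⁷ cells/mL per mM for Y and 2 × 10⁸ cells/mL for K, which put the bend near 6 mM. Nitrite production needs its own rate equation that continues beyond the bend. A model with one constant yield would overpredict late biomass.

To justify a mechanistic term later, she can follow stalled culture for several days in replicate tubes with ammonium, comparing no addition, pyruvate restored to 1 mol per 2 mol of ammonium, and trace elements plus iron. For the present data, she should fit Y and K to the measured cells.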